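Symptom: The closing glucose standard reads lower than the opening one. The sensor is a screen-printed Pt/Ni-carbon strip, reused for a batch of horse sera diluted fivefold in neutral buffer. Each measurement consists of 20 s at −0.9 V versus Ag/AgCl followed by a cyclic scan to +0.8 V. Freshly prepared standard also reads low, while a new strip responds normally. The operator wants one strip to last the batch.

Likely cause: Product is accumulating on the nickel, which oxidizes the glucose. The platinum mainly supplies hydroxide. Gluconate bound to oxidized nickel is the suspected residue.

Remedy: Condition a new strip with five cycles in fresh buffer, then recalibrate. Use this sequence throughout, without stirring.

1. Apply −0.9 V for 20 s.
2. Scan at once from 0 to +0.8 V and back, initially at 50 mV/s.
3. **Leave the sample in place and apply −0.2 V for 60 s.**
4. Change the solution.

Cautions: Do not borrow the positive cleaning steps used for poisoned platinum. Strongly anodic cleaning is untested here, and holds as mild as 0 to +0.2 V aggravate the loss. Step 1 cannot substitute for step 3, perhaps because the strong pulse makes the residue react further.

Verification: The hold may need tuning. Using separate strips, compare repeats of the top standard with no hold and with several holds near −0.2 V. Select the steadiest, watching raw currents because peak ratios can conceal lost sites. Blanks should return to baseline and spikes should be recovered.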